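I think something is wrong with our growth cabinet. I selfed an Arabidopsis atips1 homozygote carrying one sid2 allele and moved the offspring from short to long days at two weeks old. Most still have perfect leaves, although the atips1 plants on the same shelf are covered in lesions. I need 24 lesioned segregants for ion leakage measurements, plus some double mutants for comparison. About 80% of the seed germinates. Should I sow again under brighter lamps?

Turning up the light is the natural first move, since a recessive suppressor should leave three quarters of the family lesioned and the surplus clean plants look like escapes. But your controls show that induction works. The likelier explanation is that sid2, though recessive for other traits, suppresses atips1 lesions with a single copy. You should then expect three clean plants for every lesioned one.

Start with the plants you have. Genotype clean and lesioned individuals at SID2 and see where the heterozygotes fall. If they are clean, and lesioned plants have two functional copies, suppression is dominant in your cabinet. This check matters most, because the existing evidence involves only one allele combination. Leave the lamps alone, as stronger induction might change the outcome.

Next, count the entire family and test it against both 3:1 and 1:3. Confirm that the controls had the same light, day length and age at transfer. Plants induced later form fewer lesions, so younger controls could mislead you.

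Then work out the lesion frequency among plants with zero, one and two sid2 alleles. Calling these a, b and c, your expected lesioned fraction is p = a/4 + b/2 + c/4. Complete dominant suppression gives 0.25, a third of what recessiveness predicts.

Use that value to size the new sowing. To be about 97.5% sure of 24 lesioned plants, you need Np − 2√(Np(1−p)) to reach 24. At p = 0.25, N is 137, so sow about 175 seeds to cover germination losses.

Finally, confirm every comparison plant by PCR before cutting leaf discs. Only about one clean plant in three will be a double homozygote. If you choose by appearance, your supposed double-mutant leakage values will come mostly from heterozygotes, and seed saved from those plants will give some lesioned offspring.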